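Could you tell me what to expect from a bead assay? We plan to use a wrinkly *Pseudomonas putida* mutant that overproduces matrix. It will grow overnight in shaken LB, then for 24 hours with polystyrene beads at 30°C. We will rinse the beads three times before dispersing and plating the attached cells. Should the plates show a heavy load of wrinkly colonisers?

Most people would worry about carrying over unattached cells, but your rinses address that. I would look at how many generations the strain spends paying for something it could live without. Any descendant that stops paying can gain ground with each division. Something similar may explain why gene-edited cells dwindle in long screens: the editor is possibly toxic, letting cells with little activity overtake them.

Here, cells making less matrix could spread in the broth and then settle among the producers. Your total would overstate wrinkly colonisation.

I would therefore be ready for mixed plates. In a wrinkly *P. fluorescens wspF* mutant, the same schedule can give 20–40% smooth colonies despite selection for attachment, probably because of suppressor mutations. For your species this is only a suspicion. To settle it, grow three cultures from separate wrinkly colonies, break up aggregates, and plate each inoculum as well as its bead harvest. Score the two colony types separately and calculate smooth / (smooth + wrinkly) at each stage. That should show whether smooth cells accumulate, and whether they do so before meeting the beads.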